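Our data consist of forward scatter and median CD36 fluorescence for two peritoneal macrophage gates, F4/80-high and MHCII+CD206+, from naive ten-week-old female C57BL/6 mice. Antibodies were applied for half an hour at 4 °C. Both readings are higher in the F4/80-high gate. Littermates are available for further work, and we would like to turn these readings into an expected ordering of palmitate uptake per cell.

Begin with what generates the signal. Cold intensity is C = B + kS, where B is background, S is exposed CD36 and k is fluorescence per receptor. Internal receptor contributes nothing.

After 20 minutes at 37 °C, exposed receptor changes by D, giving W = B + k(S + D). Therefore:

R = (W − B)/(C − B) = 1 + D/S.

Measure R separately in each gate, since plentiful residents would dominate a pooled value. A ratio above one suggests that cold staining understates the receptor available during uptake. D is positive for MHCII-high macrophages, so ordering subsets by S need not order them by S + D.

Uptake indeed runs opposite to both of your readings, with MHCII+CD206+ cells taking up more. Their higher intracellular CPT1A, mitochondrial potential and Cd36 and Pparg transcripts all predict this correctly, so base your expectation on those.

R cannot prove that trafficking explains the reversal or supply its size. For the size, incubate littermates' cells with 5 µM BODIPY C16 for 20 minutes at 37 °C and calculate background-corrected subset differences within each mouse.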